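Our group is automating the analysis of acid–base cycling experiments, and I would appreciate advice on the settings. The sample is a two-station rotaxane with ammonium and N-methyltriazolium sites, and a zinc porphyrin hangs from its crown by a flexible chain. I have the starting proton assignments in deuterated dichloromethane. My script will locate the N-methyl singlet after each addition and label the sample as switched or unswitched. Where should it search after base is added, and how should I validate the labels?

The usual choice is a window upfield of the starting methyl peak, as for undecorated shuttles. That assumes the vacant triazolium starts with nothing shielding it, and your script would probably miss the peak. Center a generous window about 0.6 ppm downfield.

Before base is added, charge attraction and π-stacking probably draw the porphyrin against the triazolium, so the methyl starts out strongly shielded. Deprotonation brings the crown onto this site and opens the fold. The net result is less shielding, even though the ring has arrived as intended.

Begin validation by examining what the porphyrin could reach in each state. Allow both the spacer and the tether to bend, because length along the chain says little about distance through space.

Next, base the labels on three other changes. A switched sample should show about +1.5 ppm at the triazolium ring proton, +0.7 ppm at the adjoining CH₂, and −1.2 ppm at the CH₂ groups bordering the ammonium site. Never let a downfield methyl overrule their agreement.

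Then cycle an analogue lacking the porphyrin, giving it an upfield methyl window. This tests whether the pendant causes the reversal. Have the script also flag movements of 0.1–0.4 ppm at protons distant from both sites as possible signs of folding.

Should you need to attach a geometry to each label, perform several conformer searches per state with a tool such as CREST with GFN-xTB. Carry forward open, half-open and closed structures, distinguished by solvent-accessible surface area and what touches the zinc. Evaluate G = E(gas, DFT) + G(thermal) + ΔG(solvation) for each, as thermal and solvent contributions can reshuffle them. Weight them by exp(−ΔG/RT) and ask whether the favored structures explain the flagged signals.

Finally, inspect the first cycle by hand before narrowing the window. The 0.6 ppm estimate comes from closely related compounds, and folding is inferred chiefly from modeling.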